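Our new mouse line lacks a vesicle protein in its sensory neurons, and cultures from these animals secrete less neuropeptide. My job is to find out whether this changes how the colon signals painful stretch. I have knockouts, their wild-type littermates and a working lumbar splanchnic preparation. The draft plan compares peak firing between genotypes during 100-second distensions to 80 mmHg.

Before comparing genotypes, I should ask whether the wild-type response depends on peptide release at all. With such short distensions, substance P makes no detectable contribution, so a real secretion defect could look normal. A long, high-pressure ramp should expose the roughly one third of the response that needs the peptide.

I will bathe the tissue in atropine and nifedipine, 10 µM each, and infuse at 1 mL/h. Two ramps to 40 mmHg will provide a gentle reference. Then comes a single ramp to 120 mmHg, which should last about 10 minutes. Dividing the rise above resting firing by the second reference's peak rise, and multiplying by 100, gives curves whose areas I can compare. I must also compare compliance and the raw reference responses, since the deletion is present throughout.

The support for this approach is limited, and the top pressure is unphysiological. I will therefore give some wild-type colons 10 µM aprepitant. Unless that NK1 antagonist lowers firing, matching genotypes will tell me nothing about release.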